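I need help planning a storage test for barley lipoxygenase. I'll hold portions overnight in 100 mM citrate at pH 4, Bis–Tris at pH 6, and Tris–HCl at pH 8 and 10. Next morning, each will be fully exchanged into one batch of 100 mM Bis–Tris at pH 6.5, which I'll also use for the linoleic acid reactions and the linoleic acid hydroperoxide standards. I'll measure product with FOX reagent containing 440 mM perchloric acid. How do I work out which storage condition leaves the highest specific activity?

One standard curve will do for this experiment.

The situation that calls for more is one in which samples enter the FOX reagent in different buffers or at different pH values. The response then varies despite the excess acid. With your reagent, for example, cumene hydroperoxide in 100 mM Tris–HCl produces around twice the signal at pH 10 that it does at pH 8.

Your storage buffers, however, are gone before the reaction begins. Every sample and standard reaches the reagent in the same batch of pH 6.5 Bis–Tris, carrying the same hydroperoxide. Any influence that buffer has on the color is already built into the curve.

Here is the plan:

1. Complete the buffer exchange as you intend, and measure the protein concentration of each portion so that uneven recovery isn't mistaken for lost activity.
2. Set up triplicate reactions with equal amounts of protein, the same linoleic acid concentration and the same temperature. Include no-enzyme controls in the reaction buffer.
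3. Take aliquots at several early times, while product is still accumulating steadily.
4. Make one fresh series of hydroperoxide standards in the reaction buffer, including a blank.
5. Develop samples, controls and standards with the same reagent batch, volumes and waiting time, and read their absorbances.
6. Subtract the blank and fit the linear part of the standard curve. Dilute any sample above that range with reaction buffer and assay it again.
7. Calculate concentration as (corrected absorbance − intercept) / slope, allowing for any dilution. Subtract the no-enzyme value at each time.
8. Find the slope of concentration against time, multiply by the reaction volume, and divide by the protein mass to get specific activity.

Differences beyond replicate error reflect how well the enzyme survived the night. Convert all four treatments with the single curve, and choose the storage buffer that leaves the highest specific activity.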